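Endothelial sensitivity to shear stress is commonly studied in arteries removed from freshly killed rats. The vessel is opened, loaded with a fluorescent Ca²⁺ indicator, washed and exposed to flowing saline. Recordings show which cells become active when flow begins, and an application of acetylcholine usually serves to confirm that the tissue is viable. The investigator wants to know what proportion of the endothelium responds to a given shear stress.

Planning begins with euthanasia. Pentobarbital is attractive because it leaves the neck undamaged, but its formulations are not interchangeable. Pentoject can eliminate nearly all flow responses, whereas the same dose of Euthatal preserves them. The loss outlasts washing and escapes the viability test, probably because applied acetylcholine substitutes for the acetylcholine that flow would normally release.

The default is therefore a rising concentration of CO₂ at the locally approved rate, followed by femoral exsanguination. Where a barbiturate is unavoidable, compare the exact product with CO₂ in a few animals, using the flow response as the criterion. Document its brand, manufacturer, batch and excipients, and revalidate whenever the product changes.

For this check, perfuse with fresh, agonist-free physiological saline containing 5 mM glucose and 2 mM pyruvate at 2–2.5 dyn/cm². Nearly every cell should respond. Test 100 nM acetylcholine separately. Failure of flow alone calls for scrutiny of the perfusion and the euthanasia agent.

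These recommendations rest on limited evidence from young adult male rat carotids, so other vessels and species need their own validation.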